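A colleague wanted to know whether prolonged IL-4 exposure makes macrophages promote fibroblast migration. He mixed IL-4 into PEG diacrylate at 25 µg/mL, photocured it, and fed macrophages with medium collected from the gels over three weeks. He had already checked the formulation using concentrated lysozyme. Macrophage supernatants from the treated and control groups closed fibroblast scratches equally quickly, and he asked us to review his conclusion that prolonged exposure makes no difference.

The macrophages may have received almost no IL-4. At tens of micrograms per millilitre, a cytokine present during curing can give detectable release of just a percent or two, or less. Radical damage or tethering is the probable, though unproven, cause. Abundant lysozyme would conceal the same absolute loss.

He should first run an IL-4 ELISA on any saved gel medium, then rebuild the delivery system. Gels should be cured without protein and with 5% 3-sulfopropyl acrylate potassium salt, which provides negative charges that retain IL-4 over weeks. After five days of washing, sterilisation and three rinses, they should spend 24 hours at 37 °C in five cast volumes of IL-4 at about 2 µg/mL.

Before repeating any scratches, he needs to show that every collection contains enough cytokine for his macrophages. Late collections should also induce CCL18 and CCL22 about as well as fresh IL-4 at the same concentration, with unloaded-gel medium as the baseline. Only then can the migration assay answer his question.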